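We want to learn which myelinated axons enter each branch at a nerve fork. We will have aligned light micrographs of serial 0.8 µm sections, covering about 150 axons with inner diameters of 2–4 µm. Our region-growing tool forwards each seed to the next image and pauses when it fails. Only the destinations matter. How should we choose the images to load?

Your answer is coarse, but it depends on a chain of handoffs between small targets. Lengthening the links of such a chain leaves fewer to break while making each more fragile, probably because a small displacement is enough to miss.

Here each link is a seed that must land inside the same axon. For axons this narrow, the limited evidence is that fragility wins. Loading alternate sections brings about 35% more corrections overall, and loading every third about 45% more, so a lighter stack would demand more help.

Load every section at 0.8 µm, even though you need only destinations. Keep the images in grayscale, aim for ten pixels across an axon, and draw a circle by hand wherever an interior is too small to fill. Before assigning an axon to a branch, check its path for unannounced jumps to a neighbor.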